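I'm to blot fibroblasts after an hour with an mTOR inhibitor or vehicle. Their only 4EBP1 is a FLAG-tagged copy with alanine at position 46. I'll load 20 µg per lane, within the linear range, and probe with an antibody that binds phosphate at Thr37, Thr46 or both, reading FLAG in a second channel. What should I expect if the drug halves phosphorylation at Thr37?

Anyone would ask whether the drug changes the amount of protein, but the FLAG channel corrects for that. What catches my eye is a detector that accepts several states, since opposing changes can vanish in a total. It happens when Raman spectra of antibiotic-treated bacteria are averaged: cells shift in contrary directions and the culture looks unaffected. In wild-type 4EBP1, molecules going from two phosphates to one would keep binding this antibody and disguise the inhibition.

For that, though, there must be two detectable forms to trade between. Alanine can't be phosphorylated, and these cells have no other copy. At this pair of sites, a molecule either carries phosphate on Thr37 and binds, or carries none and doesn't.

So I expect the normalised band to fall by about half. I'll run the ordinary Western, divide by FLAG, and read the treated-to-vehicle ratio as the change at Thr37.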